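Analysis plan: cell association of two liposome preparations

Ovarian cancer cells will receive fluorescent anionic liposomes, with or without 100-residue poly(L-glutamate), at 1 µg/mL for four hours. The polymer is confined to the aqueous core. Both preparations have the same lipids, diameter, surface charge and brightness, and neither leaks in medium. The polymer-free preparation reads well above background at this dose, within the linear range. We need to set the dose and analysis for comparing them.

Cell association depends on the surface that a liposome presents. When poly(L-glutamate) is densely end-grafted to the exterior, association can drop to around a tenth of the bare level despite similar charge. When it is adsorbed over a polycation, association can rise around tenfold. Those magnitudes are known for only one ovarian line and do not extend to every polymer, as lipid-linked hyaluronan can enhance uptake by CD44-rich liver cancer cells.

Here the polymer is sealed inside. Cells meet the same bare membrane in both preparations, so there is no outer brush to compensate for. We will keep the established dose of 1 µg/mL and prepare the normal quantity of lipid.

Each plate will hold both preparations and untreated cells. After washing, we will subtract the untreated mean, average the technical replicates, and divide the loaded-liposome signal by the polymer-free signal. We will report this ratio with a confidence interval across independent experiments. We expect a value near one, and no additional dose escalation is planned.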